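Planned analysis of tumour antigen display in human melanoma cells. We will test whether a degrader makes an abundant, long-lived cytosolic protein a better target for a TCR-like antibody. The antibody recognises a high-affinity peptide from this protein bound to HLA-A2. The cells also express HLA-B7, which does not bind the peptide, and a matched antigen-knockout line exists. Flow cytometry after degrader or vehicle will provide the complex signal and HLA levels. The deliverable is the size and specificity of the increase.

A quick analysis reporting complex per unit of HLA-A2 could understate the benefit, and could mislabel a rise in HLA-A2 as general upregulation. Where peptide supply limits surface class I, rapid destruction of a plentiful antigen can increase the presenting allotype's total. If that total rose by half, normalization would remove a third of the fold induction.

We will therefore proceed as follows.

1. We will measure antigen, complex, HLA-A2 and HLA-B7 between 30 minutes and 24 hours, sampling closely around two hours. A pan-HLA antibody cannot replace the allotype-specific stains.
2. We will treat knockout cells and cells carrying a nondegradable antigen in parallel.
3. After subtracting stained knockout fluorescence, we will report 100 × (1 − untreated/treated) as the degrader-dependent percentage, with totals listed separately.
4. We will attribute an HLA-A2 rise to peptide supply only if HLA-B7 and the control lines remain steady. Knockout responses indicate antigen-independent activity. Increases in both allotypes restricted to expressing cells raise the possibility of further epitopes or target-loss effects.

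This expectation rests on one mouse macrophage line, and these controls will test whether it extends to our human cells.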